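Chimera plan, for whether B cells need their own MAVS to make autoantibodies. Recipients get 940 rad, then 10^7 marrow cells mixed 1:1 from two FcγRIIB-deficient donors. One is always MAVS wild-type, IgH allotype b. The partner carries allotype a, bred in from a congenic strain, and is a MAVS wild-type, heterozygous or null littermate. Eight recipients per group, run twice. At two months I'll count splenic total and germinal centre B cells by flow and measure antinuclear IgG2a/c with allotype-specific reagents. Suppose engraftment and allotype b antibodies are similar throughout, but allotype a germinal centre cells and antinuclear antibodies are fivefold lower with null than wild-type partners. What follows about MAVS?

The allotype marker is more than a neutral label. It is the heavy chain locus itself, so a and b cells differ in their V genes and constant regions, and the congenic interval brings neighbouring genes along too. That could affect germinal centre entry or autoreactivity, and the two detection reagents need not be equally sensitive. A simple comparison of a against b within one mouse would therefore be hard to assign to MAVS.

The fivefold difference here, however, compares allotype a null cells with allotype a wild-type cells. Both carry the same marker, are measured with the same reagents and face the same allotype b competitor. To explain the result, the marker or its background would have to differ systematically with MAVS genotype. Igh and Mavs lie on different chromosomes and the partners are littermates, so there is no reason to expect that. Any allotype effect is already in the wild-type partner baseline.

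The mixed marrow then shows where MAVS acts. In the null group, about half the donor-derived T cells and myeloid cells still have MAVS, as do the radioresistant host tissues, and both B cell populations share that environment. If losing MAVS from other cells had removed necessary interferon or T cell help, the allotype b response should have fallen too, yet its antibodies are unchanged. Similar engraftment also rules out a simple shortage of null donor cells.

It follows that B cells need their own MAVS for a full spontaneous germinal centre and antinuclear IgG2a/c response in this FcγRIIB-deficient model, and that wild-type neighbours cannot supply what is missing. The residual response means the requirement is strong but not absolute, at least in competition with wild-type cells. The heterozygous group will show whether one copy is enough.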